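In 16S profiling, covering most of the gene with short amplicons still leaves most reference sequences without a unique signature. In an unclustered reference database, six error-free amplicons spanning about 80% of the gene single out only about 40% of entries, twice as many as V4 alone. Combining regions greatly shrinks the groups of indistinguishable sequences, but reading that gain as near-unique identification is unsafe.

Count these groups for your own design, which needs only computation. One workable way is to expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences. Run in silico PCR, allowing at most two mismatches per primer, and extract only the bases your reads cover. Group entries that are identical across all regions and count those left alone, adding one region at a time.

For samples, reconstruct the regions jointly: assign reads by primer, match them to references, and fit abundances across all regions together. Report each group with its ambiguity, the effective number of candidate sequences, calculated as the exponential of Shannon entropy. In mock communities, six short regions cut average ambiguity roughly a hundredfold compared with one of them alone, often without reaching a single candidate. Large reductions also occur in fly gut samples. Combining two standard regions gives a smaller average gain, about twofold over either alone, and for individual species can resolve worse than the better region. Extra regions cost PCRs and split your reads.

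Sequences that are identical over the bases read cannot be told apart. A likely reason so many stay grouped is that unclustered databases are crowded with near-identical entries differing only elsewhere in the gene. Primer mismatches, short reads and near-duplicates created by expanding ambiguous bases may also contribute. Counting for your own design works whichever explanation is right.

The 40% rate comes from one six-pair panel and the May 2013 Greengenes release. For other panels, SILVA, clustered references or full-length reads, do not assume unique identification, and use your own count. The rate concerns individual reference sequences, and one region often suffices for genus or species assignment.

By default, count uniqueness for your primers, read length and database, plan from that number, and report groups with their remaining ambiguity.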